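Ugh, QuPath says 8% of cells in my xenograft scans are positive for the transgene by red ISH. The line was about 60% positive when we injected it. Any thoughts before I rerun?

Hold off on the rerun and count about 200 viable tumor cells by eye at 40x, across several fields. A count well above 8% points to the analysis, while agreement points to staining or biology. I'd check in this order:

1. QuPath may be missing dots. Mean cell intensity dilutes sparse signal, so reset the stain vectors for red and use subcellular spot detection, starting with about 5 µm cell expansion. Set thresholds against your negative control, and rescan at 40x if dots are clearer on the glass. If the cells are small and crowded, dark nuclei may hide dots from your eye too. Fast Red fluoresces, so check the same slide through a TRITC/Cy3 filter, with the negative control at identical settings.

2. The denominator may include mouse stroma and necrosis. Restrict counting to viable tumor with annotations or a classifier.

3. The tumor may really have lost expression. Silencing and outgrowth of negative cells are common in mixed lines off selection. Bright patches beside negative tumor with good control signal favor this.

4. The RNA may be poorly preserved or inaccessible. If human PPIB on an adjacent section gives fewer than about four dots per cell, adjust pretreatment or try another block. Also check that the slides avoided alcohol after Fast Red.

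If you rerun, include a paraffin pellet of the injected line, since 60% by flow or fluorescence needn't mean 60% by ISH. If the drop holds, compare transgene DNA in tumor and line by qPCR against a human-specific reference. Retained copies suggest silencing and a promoter change, while fewer copies favor sorting before injection.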